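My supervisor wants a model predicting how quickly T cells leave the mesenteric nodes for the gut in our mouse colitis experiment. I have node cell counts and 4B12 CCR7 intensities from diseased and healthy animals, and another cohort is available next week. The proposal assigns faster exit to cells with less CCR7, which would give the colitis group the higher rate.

My prediction could come out backwards. Bound CCL19 can block 4B12, so cells being told to stay may look ready to leave. Before fitting anything, I need mock-washed and acid-washed aliquots from every animal. I'll use ice-cold 0.2 M acetic acid with 0.5 M NaCl, neutralize promptly, wash twice, then stain. If colitis cells brighten to match washed controls, their dimness cannot justify faster exit. The evidence is thin and conflicting, so I'll pilot 15–60 seconds on cold CCL19-loaded cells, checking recovery and viability. Exit rates still need direct measurement.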